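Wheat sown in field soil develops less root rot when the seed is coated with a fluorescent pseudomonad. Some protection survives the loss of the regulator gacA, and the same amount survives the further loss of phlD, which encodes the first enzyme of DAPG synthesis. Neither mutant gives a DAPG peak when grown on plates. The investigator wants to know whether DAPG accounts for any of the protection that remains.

Start from what sets production. At low precursor levels, roughly:

DAPG synthesis rate ∝ PhlABC activity × (internal + imported phloroglucinol).

Deleting phlD removes the internal term. Losing gacA may do likewise while sparing some PhlABC activity. Plates offer nothing to import, so both mutants look blank. In soil the imported term may be positive, and both could make DAPG. Equal protection is therefore expected whether DAPG matters or not.

To force the rate to zero, remove the multiplier. Build an in-frame gacA phlA mutant and test it beside the other two in that soil. Then supply the imported term yourself, using agar with and without a noninhibitory dose of phloroglucinol, starting at 50 µg/mL. Measure DAPG and antifungal activity alongside solvent and precursor-only controls.

If the phlA mutant alone protects less and alone fails to respond to feeding, imported precursor probably supports protection. If it protects equally, DAPG is probably dispensable here. Because soil bypass rests on limited evidence, verify it by complementation, root counts and measurement of both compounds around roots.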